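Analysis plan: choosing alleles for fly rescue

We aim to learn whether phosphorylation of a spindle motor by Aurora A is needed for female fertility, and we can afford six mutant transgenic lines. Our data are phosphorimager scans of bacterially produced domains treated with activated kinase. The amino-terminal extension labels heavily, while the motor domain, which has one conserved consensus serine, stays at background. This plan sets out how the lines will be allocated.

The customary choice would spend every line on the brightest region, but misfolding may have concealed a motor site that matters more for fertility. Allocation will therefore wait until we have compared the motor construct with an internal segment of around 120 residues centered on its serine. If either shows repeatable, kinase-dependent signal, however modest, two lines go to alanine and glutamate alleles, once substitution confirms the site. We will also seek that phosphate in ovary protein, since short segments can expose normally buried residues. Blank segments will be recut, and the site shelved only if short, soluble ones remain unlabeled.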